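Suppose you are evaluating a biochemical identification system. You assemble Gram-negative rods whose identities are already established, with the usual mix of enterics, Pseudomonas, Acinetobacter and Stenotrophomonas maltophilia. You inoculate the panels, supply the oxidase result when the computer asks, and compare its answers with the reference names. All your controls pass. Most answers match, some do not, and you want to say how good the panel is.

Count every mismatch against the panel, and you may blame it for something you typed. Your oxidase entry is part of the biotype. With S. maltophilia, that reading can depend on whose product you bought, and a positive is sometimes enough to return a different non-fermenter. Your controls passed because they were easy cases.

So get products from two manufacturers. Try both on the controls and on ten or so confirmed S. maltophilia outside your evaluation set, with the same overnight blood agar cultures and the proper time for each. Commit now to the product that calls this species negative without missing positive controls.

When a non-fermenter is misnamed, check it with the other product before spending another panel. Follow your prior rule, leave the wells alone and recalculate. On MicroScan, getting the right species back at 85% or better points to oxidase.

Can you just type negative because you know the species? No, because that uses the answer key, and some strains really are positive. We have little evidence on how widespread this is, so report your own disagreement rate, products, lots and both accuracy figures.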